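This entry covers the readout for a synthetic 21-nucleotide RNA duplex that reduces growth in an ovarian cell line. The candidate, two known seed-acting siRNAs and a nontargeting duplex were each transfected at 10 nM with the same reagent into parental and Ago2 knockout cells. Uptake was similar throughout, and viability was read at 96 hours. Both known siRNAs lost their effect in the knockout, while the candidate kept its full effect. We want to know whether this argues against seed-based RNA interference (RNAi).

It does, and the usual analysis applies. Transfected controls can mislead when the test RNA comes from a vector, because expressed shRNAs can remain active in Ago2 knockouts that no longer respond to siRNAs. Such experiments need seed-acting controls expressed the same way. Here, the candidate and controls were all transfected alike, so the controls already match.

1. Confirm the clone's identity and its lack of Ago2 protein from the validation record. The comparison depends on having the right cells on the plate.

2. Subtract the medium-only background, then divide each signal by the nontargeting signal from the same genotype. This keeps a difference in baseline growth from looking like rescue.

3. Examine the known siRNAs first. Both reduce parental viability and neither works in the knockout. This shows that the knockout blocks their seed-mediated effects with this delivery, dose and timing.

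4. Compare the candidate's normalized viability between genotypes across independent transfections, and give the uncertainty. Replication distinguishes a retained effect from a partial rescue hidden by noise. Here the effect is fully retained.

5. Report that the candidate remains active under conditions that abolish matched seed-acting controls, which is evidence against seed-based RNAi. No shRNA constructs are needed, because they would test a delivery route that this experiment never used.

6. State the cell line, concentration and time point with the conclusion. Laboratories report mixed results on how completely Ago2 loss blocks seed effects, so check the same controls again whenever those conditions change.

7. Move on to other explanations for the reduced growth. The result argues against one mechanism but does not identify the one responsible.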